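# Secondary antibodies alone can label the centriolar region of mature fly sperm

In mature *Drosophila melanogaster* sperm, fluorescent secondary antibodies produce background that looks like specific localization. With no primary antibody present, most goat and donkey IgG conjugates label the base of the nucleus, where the centriole lies. A convincing spot there is therefore not enough to show that your protein is centriolar.

The usual reassurances fail here. The false signal partly overlaps the genuine centriole marker Poc1B-GFP, so colocalization cannot establish specificity. It occurs across target species and dyes, so swapping one ordinary secondary for another is unreliable, although an occasional IgG conjugate is clean. Most deceptively, donkey anti-goat IgG that labels mature sperm leaves spermatocyte and early spermatid centrioles unlabeled. A no-primary control scored on those earlier cells looks clean and misses the problem.

Chicken IgY and alpaca VHH nanobody secondaries avoid this background. That is known for a few conjugates applied alone, and how well they detect a primary here isn't established. One possible reason for the difference is that a feature shared by many mammalian IgGs binds something at or near the centriole. Alternatively, sticking may depend on the preparation, such as its dye load or aggregation, rather than on antibody class.

The artifact occurs with methanol fixation, 1% BSA blocking and Alexa-conjugated secondaries applied overnight at 4 °C. Whether it extends to other protocols, other IgG hosts, unlabeled primaries, late spermatids, other tissues or other species isn't established. For spermatocyte and early spermatid centrioles, ordinary secondaries with the usual controls remain reasonable.

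When staining mature sperm:

- Choose a secondary by what it is made of, as well as what it recognizes. A goat or donkey anti-chicken antibody is still IgG.
- To see whether an existing stain is affected, process mature sperm on two slides, one with your usual secondary alone and one with no antibody, and image both identically. A spot at the nuclear base only on the secondary slide reveals the artifact.
- You can keep a mammalian primary, but validate it separately, for example against matched nonimmune IgG. A blank secondary-only control says nothing about the primary's specificity.

By default, use a chicken IgY or alpaca VHH secondary for the mature sperm centriole, and judge background on mature sperm themselves. Treat a spot obtained there with goat or donkey IgG as suspect.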